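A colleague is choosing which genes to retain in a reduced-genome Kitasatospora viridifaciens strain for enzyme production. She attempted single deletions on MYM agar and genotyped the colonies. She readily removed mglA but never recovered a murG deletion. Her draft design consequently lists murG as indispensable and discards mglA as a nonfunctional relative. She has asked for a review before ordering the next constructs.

Deletion screens measure whether a new mutant can establish on the selection medium, which can differ from whether an established mutant can grow there. Her table treats these as the same. MglA can replace MurG in this species, yet murG deletions can be unrecoverable on MYM.

Before fixing the design, she should repeat the deletion with mglA intact, selecting on L-phase medium (LPMA, 20% sucrose) at 30°C for up to two weeks. She should remain on LPMA while restreaking and identifying marker-resistant, backbone-sensitive colonies, because gene loss occurs at the second crossover. After sensitive PCR excludes intact copies, she should promptly move independent mutants to MYM and compare them with the parent after a week.

The evidence is qualitative, so parallel MYM selection, with mglA deletion as a control, is worthwhile.

If the mutants grow, her table should say that either gene can go, but one must stay. She may still prefer keeping murG, since its loss increases penicillin and ampicillin sensitivity, but her MYM plates cannot establish that it is indispensable.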